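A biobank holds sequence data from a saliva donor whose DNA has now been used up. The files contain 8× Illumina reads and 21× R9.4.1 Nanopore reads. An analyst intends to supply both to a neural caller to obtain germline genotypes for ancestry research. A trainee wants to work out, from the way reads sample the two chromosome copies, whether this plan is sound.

At a heterozygous site covered by n reads, the chance of seeing the alternate allele at most once is (1 + n)/2ⁿ. At n = 30 this is negligible, so shallow Nanopore reads would contribute mostly indel noise and could multiply the error. Here n is about 8, giving 3.5%, and uneven coverage makes that worse. The long reads therefore fill real gaps, so call both together as intended.

Findings vary among labs. Confirm on a depth-matched truth sample, unseen in training, that joint F1 exceeds each platform's own.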